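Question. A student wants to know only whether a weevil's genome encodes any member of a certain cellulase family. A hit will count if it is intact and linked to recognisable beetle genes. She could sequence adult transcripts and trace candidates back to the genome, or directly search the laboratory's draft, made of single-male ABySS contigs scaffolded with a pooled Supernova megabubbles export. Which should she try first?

Model answer. A gut microbe's cellulase might be mistaken for the insect's, but requiring beetle neighbours addresses that.

The draft was built on a guide holding alternative versions of the same regions, and these can be carried into the product as separate loci. With pooled megabubbles output, many or most complete BUSCOs may be falsely duplicated despite clean contigs. Any cellulase might well be doubled too.

That misleads only when the conclusion depends on copy number, and she is asking whether there is at least one. An extra allele cannot appear unless the gene exists, and does not conceal it. Transcript sequencing costs more and could miss a gene expressed only in larvae.

She should search the draft as it stands, and report the family as present if any hit meets her criteria.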